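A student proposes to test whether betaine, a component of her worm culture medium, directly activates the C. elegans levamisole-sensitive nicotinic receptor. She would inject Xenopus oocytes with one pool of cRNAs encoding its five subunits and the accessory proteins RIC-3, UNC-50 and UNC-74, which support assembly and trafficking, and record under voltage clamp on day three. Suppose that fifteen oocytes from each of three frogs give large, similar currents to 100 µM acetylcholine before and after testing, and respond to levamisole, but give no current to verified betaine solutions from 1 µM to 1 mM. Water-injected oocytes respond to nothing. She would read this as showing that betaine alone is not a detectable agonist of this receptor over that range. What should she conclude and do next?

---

A negative result is only as good as the evidence that a response could have been seen. Here the same oocytes give large acetylcholine currents before and after betaine, so failed expression, rundown and lasting desensitisation do not explain the silence. Levamisole sensitivity and unresponsive water-injected cells tie those currents to the injected subunits. The solutions are verified, and three frogs make a peculiar batch unlikely.

What she has not measured is whether the assembled channels are the receptor she intends. Could the pool produce an incomplete combination that responds to acetylcholine but lacks a betaine site? From what I know of this receptor, robust oocyte expression depends on all five subunits and is greatly helped by these three accessory proteins. Large currents with the expected pharmacology are therefore much better explained by the intended receptor. Worm muscle may supply other partners, but she is making a claim about a defined receptor in oocytes.

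Could betaine open the channel and hide its own effect? It might block the pore at high concentration, but I would expect some current at lower concentrations within a thousandfold range. Extremely fast desensitisation is conceivable, yet the same recording system captures two other agonists, and nothing suggests that betaine would escape it. Cancellation by an endogenous transport current fails too, since that current should appear in the water-injected cells.

I also know that betaine activates other nematode channels, including ACR-23. That makes her question sensible, but those channels are built from different subunits, so it gives me no reason to distrust this answer. Betaine might modulate acetylcholine responses or act above 1 mM, but her wording already excludes both possibilities, and testing them would answer new questions.

None of these alternatives comes close to the plain reading, and I am quite confident in it. She should conclude that betaine alone, from 1 µM to 1 mM, is not a detectable agonist of this receptor expressed in oocytes, and write up the result without further controls.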